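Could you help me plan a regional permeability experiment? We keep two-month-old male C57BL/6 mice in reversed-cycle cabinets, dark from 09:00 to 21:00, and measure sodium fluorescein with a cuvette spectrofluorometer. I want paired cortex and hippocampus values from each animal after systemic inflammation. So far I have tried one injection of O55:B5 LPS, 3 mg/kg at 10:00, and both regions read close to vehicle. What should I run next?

Switch to two doses of 2 mg/kg, a day apart. It is tempting to increase your single injection, but there may be no useful window: 3 mg/kg barely moves fluorescein, while 5 mg/kg brings deaths along with some leak. Repeating a lower dose tends to give consistent leak with almost no losses, for reasons that remain untested.

1. Keep your 10:00 slot. It falls one hour after lights-off (ZT13), which is evening for your mice. Dosing early in their light phase or housing them in constant darkness weakens the effect.
2. Prepare one LPS lot at 0.5 mg/mL in PBS, and thaw each aliquot no more than twice.
3. On day 1, inject 2 mg/kg (4 µL/g) intraperitoneally under red light. Controls get PBS.
4. On day 2 at 10:00, repeat using day 1 weights. Track weight and humane endpoints throughout.
5. On day 3 at 10:00, give 100 µL of 100 mg/mL sodium fluorescein subcutaneously.
6. Wait 45 minutes, anesthetize, collect serum and perfuse with cold heparinized PBS.
7. Dissect, weigh, homogenize and spin each region. Dilute serum 1:200.
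8. Mix tissue supernatant and diluted serum separately 1:1 with 2% trichloroacetic acid. Refrigerate overnight and centrifuge.
9. Dilute the supernatants 1:1 in borate buffer and read against standards, using a microcuvette if needed.
10. Correct for all dilutions. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to obtain uptake in µL/g.

Start with a small cohort and confirm survival and a clear difference from time-matched controls, because the dose guidance comes from one laboratory and experience elsewhere is mixed. If the signal is weak, inspect cabinet lighting, timing and LPS handling before touching the dose. Raised cortical Nos2 and Tnfa would support continuing inflammation. Don't cross-check with Evans blue or 3–70 kDa dextrans, which are not expected to leak here.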